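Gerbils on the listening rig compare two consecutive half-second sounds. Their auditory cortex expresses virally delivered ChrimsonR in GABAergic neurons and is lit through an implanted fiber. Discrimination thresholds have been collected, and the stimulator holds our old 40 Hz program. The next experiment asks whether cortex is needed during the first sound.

The second sound follows immediately, so inhibition left by a fast train could disrupt it too.

1. Start at 10 Hz (2 ms, 2 mW, 635 nm), because circuits can recover much more slowly than channel kinetics imply.

2. Record awake responses during and after 5, 10, 20 and 40 Hz trains, since that starting point rests on sparse mouse data.

3. Take the lowest rate that almost eliminates firing, and confirm that recovery occupies little of the second sound. Otherwise, errors cannot be assigned to the first.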